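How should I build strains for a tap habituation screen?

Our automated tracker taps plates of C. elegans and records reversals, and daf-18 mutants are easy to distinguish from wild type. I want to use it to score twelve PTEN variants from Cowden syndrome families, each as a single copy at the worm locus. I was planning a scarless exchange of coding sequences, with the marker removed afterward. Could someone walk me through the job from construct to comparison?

Change the construct before you inject. A scarless exchange leaves PTEN between the worm gene's own promoter and 3′ UTR, where it can produce full-length mRNA without restoring tap responses. You could wrongly decide that the human protein cannot substitute, when a different single-copy layout does rescue.

1. Arrange the locus as daf-18 promoter, GFP::T2A, in-frame reference PTEN with its stop codon, and unc-54 3′ UTR. Follow that with a loxP-flanked cassette carrying neomycin resistance and pharyngeal GFP. This is the choice that matters most.

2. Target the cut just past the start codon. Use homology arms of about 500 bp on either side of the worm reading frame, and sequence the edit.

3. Skip marker excision. Expression begins on integration, and the green pharynx helps in crosses.

4. Generate a null using the same guide and arms, with PTEN omitted from the template.

5. Track wild type, null and reference animals on the same day, treating each plate as one replicate. Rescue need not be complete, but the reference must sit much farther from the null than replicate plates sit from one another.

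6. If it doesn't, express the cDNA from an extrachromosomal array in the relevant tissue. Rescue by overexpression suggests that the knock-in's expression design needs more work. Clean sequencing and an RT-PCR band cannot establish that expression is sufficient.

7. Once rescue is secure, build your twelve variants in precisely that layout and compare each with the reference humanized strain. Add inactive PTEN-G129E, which should track like the null if rescue depends on PTEN activity.

Resist changing only the UTR. Its effect has not been separated from those of GFP::T2A and the cassette, and a shortage of protein remains an unproven explanation. Codon optimization and added introns are untested as alternatives here. This design is also unsuitable if you later want to study regulation through the daf-18 3′ UTR.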